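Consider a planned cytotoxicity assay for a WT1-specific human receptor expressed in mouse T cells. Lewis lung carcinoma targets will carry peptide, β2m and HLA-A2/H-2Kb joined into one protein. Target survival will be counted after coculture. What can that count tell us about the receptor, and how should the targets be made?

Specific killing requires both competent T cells and recognizable targets, so its absence cannot identify which is missing. Targets alone can fail: on B16, hybrid NY-ESO-1 trimers with mouse β2m plus Y84A or a disulfide trap leave competent killers unresponsive. Combining the human β2m leader, human β2m, native Y84 and H74L gives recognition there. Its transfer to WT1 on lung carcinoma is uncertain, so begin with that combination and verify recognition. To interpret a negative, hold the T cells constant and add peptide-pulsed targets expressing untethered hybrid, pretreating both lines with IFN-γ. If only pulsing yields specific killing, investigate the trimer.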